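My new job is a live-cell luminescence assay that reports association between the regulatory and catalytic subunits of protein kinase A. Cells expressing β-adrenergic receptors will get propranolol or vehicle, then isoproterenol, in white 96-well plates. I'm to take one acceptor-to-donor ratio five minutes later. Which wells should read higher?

Uneven seeding matters little, because the readout is a ratio. I'm more interested in the lone reading after stimulation. An antagonist holds a system near its unstimulated condition, and where activation means coming apart, that is the more tightly associated condition.

Isoproterenol raises cyclic AMP, which loosens these subunits, so the propranolol wells should read higher. Calling propranolol a stabilizer of the kinase would be wrong, as it acts at the receptor. Calmodulin and overexpressed KSR1 show this pattern in fibroblasts, even after immunoprecipitation: EGF separates them, and CGS9343B prevents the separation without affecting resting binding.

I'll record isoproterenol alone from baseline through ten minutes and pick a time on the plateau. Then I'll read vehicle and propranolol wells with and without agonist, in three independent runs. If release is being blocked, the baselines should agree, and only the vehicle wells should drop substantially.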